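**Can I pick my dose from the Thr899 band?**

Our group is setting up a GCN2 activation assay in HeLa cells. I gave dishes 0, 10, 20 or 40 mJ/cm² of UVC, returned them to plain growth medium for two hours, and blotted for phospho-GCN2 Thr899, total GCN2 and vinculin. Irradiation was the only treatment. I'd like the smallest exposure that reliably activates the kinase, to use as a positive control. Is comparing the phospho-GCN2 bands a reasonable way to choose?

**Best answer**

Yes, that band suits your question. It can mislead when you are choosing a concentration of the inhibitor A-92, which may block eIF2α phosphorylation while leaving GCN2 autophosphorylation largely intact. In that setting, you would look for the lowest concentration that prevents the phospho-eIF2α rise without causing one in unstressed cells. Reports of that mismatch are mixed, so check it in your own cells if you ever use the drug.

Your dishes received only UV, and you are asking whether it switched the kinase on. Thr899 phosphorylation is the standard marker for that.

Go ahead and quantify an unsaturated image. Divide phospho-GCN2 by total GCN2 in each lane, then express each ratio relative to the unirradiated dish. Use vinculin to confirm that loading and transfer were even. Repeat with independent cultures, keeping cell density and recovery time constant, and choose the smallest exposure that gives a clear increase every time. Include an unirradiated dish alongside that positive control in future runs.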